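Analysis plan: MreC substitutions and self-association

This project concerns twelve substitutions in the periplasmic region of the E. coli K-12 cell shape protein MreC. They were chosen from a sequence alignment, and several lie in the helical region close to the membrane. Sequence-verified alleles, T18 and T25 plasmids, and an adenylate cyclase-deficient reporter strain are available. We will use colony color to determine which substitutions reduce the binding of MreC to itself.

MreC is anchored by residues 14–35, and the reporter strain contains its natural partners. Membrane confinement or bridging by those partners could keep full-length fusions strongly positive despite real defects, although neither mechanism is established. We will therefore base our calls on the unanchored domain expressed in the cytoplasm.

**Constructs.** Residues 33–367 will carry N-terminal T18 or T25 and no signal peptide. This boundary removes the tail and essentially all of the anchor while preserving the membrane-proximal helices. Both partners will carry each substitution. Matching full-length fusions will serve for comparison and for tests with membrane partners.

**Assay.** The wild-type domain must give strong color relative to empty vectors. Mutants will then be spotted alongside it and incubated overnight at 30°C with 40 µg/mL X-gal and 100 µM IPTG.

**Classification.** A mutant will be scored as weakened when its domain signal falls and immunoblotting shows intact fusions at levels comparable to wild type. Normal full-length color will not reverse that call. Degraded fusions will be reported as uninterpretable.

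**Confirmation.** Representative weakened and unchanged alleles will be moved into cysteine-free, full-length MreC. Each will receive one interface cysteine lying within about 8 Å of its counterpart, and a more distant position will provide the negative control. Variants that retain their original phenotypes will be exposed in cells to 200 µM bismaleimidoethane for 15 minutes on ice. After quenching, dimer bands will be compared with wild type. A reduction will be read as either dissociation or altered conformation.

**Limitations.** Support for this design is narrow and qualitative, so we will not infer affinities. It assumes that association is not driven by the anchor and that folding requires no periplasmic disulfides or cofactors. If the wild-type domain is silent, crosslinking will become the primary assay. Function will be measured separately, because both activating and inactivating substitutions can weaken self-association.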